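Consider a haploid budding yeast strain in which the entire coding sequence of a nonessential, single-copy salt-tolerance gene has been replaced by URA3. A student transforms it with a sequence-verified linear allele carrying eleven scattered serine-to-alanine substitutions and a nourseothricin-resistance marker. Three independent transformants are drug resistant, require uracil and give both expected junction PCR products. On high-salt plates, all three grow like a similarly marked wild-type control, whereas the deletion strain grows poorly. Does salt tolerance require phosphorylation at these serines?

A hasty critic might dismiss this growth as the work of restored serines and demand a rebuilt strain. That would discard a sound result.

Such restoration is a concern when an allele with dispersed changes is integrated into a heterozygous deletion diploid. There, the intact homolog supplies wild-type sequence that can erase substitutions through recombination or repair, while marker exchange and junction PCR still look correct. One must then sequence the whole allele from the final haploids and turn to a centromeric plasmid if sites keep reverting.

This recipient, however, is haploid, and its only copy of the coding sequence was removed before transformation. Nothing in the cell can supply the original serine codons.

Proceed in the ordinary way. Give the integrated gene the routine sequence check due any new strain, then compare serial dilutions of the three transformants and both controls on the same plates. Matching wild-type growth shows that phosphorylation at these eleven serines is unnecessary at the salt concentration tested. Other sites and other stresses remain open questions.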